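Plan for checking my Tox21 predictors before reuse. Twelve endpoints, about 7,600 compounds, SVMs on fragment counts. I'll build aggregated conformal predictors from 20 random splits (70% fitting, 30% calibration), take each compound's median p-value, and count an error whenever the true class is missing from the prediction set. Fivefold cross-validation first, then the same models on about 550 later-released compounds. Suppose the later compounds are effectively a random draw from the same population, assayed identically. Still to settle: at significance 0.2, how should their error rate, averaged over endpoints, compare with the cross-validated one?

A conformal predictor ranks a new compound's nonconformity score against those of calibration compounds that were not used for fitting. If new and calibration compounds are exchangeable, the true class gets a p-value at or below 0.2 about 20% of the time. A weak SVM gives less informative prediction sets without raising that error rate.

Taking the median over 20 splits loses the exact guarantee, since a median of valid p-values need not be uniformly distributed. It tends to pull values away from the extremes, which could put my error rate a little below 0.2. Would that separate the two evaluations? It would need to act differently on them, but both use the same aggregation on unseen compounds from the same population. Any offset is shared. Chemical or assay drift could separate them, but my assumption rules that out.

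That leaves sampling noise. With 550 compounds, the standard error for one endpoint is roughly 1.7 percentage points, or a little more where labels are missing. Averaging twelve endpoints should reduce it to roughly one point or less, although shared compounds and correlated assays limit the gain. The cross-validated figure is more precise because it rests on many more compounds.

The later compounds should therefore give essentially the same average error rate as cross-validation, with both near 0.2 or slightly below. A gap of a point or two in either direction would be unremarkable.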